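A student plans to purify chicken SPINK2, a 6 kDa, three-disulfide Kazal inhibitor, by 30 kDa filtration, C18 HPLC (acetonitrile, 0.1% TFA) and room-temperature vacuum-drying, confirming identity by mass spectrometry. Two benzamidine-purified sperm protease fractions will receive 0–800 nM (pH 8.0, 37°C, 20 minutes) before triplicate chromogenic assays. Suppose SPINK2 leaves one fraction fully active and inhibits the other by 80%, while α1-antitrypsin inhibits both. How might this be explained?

Your assay reports cleavage of a chromogenic substrate, so any enzyme that accepts that substrate contributes colour. Benzamidine likewise captures trypsin-like proteases as a class. Your two fractions can therefore look alike in purification and assay while containing different enzymes.

I would first consider whether acetonitrile, acid and drying had inactivated the SPINK2, since the correct mass alone doesn't prove correct folding. A small Kazal domain held by three disulfides normally tolerates these conditions well, and acid suppresses disulfide exchange. More decisively, dead inhibitor would leave both fractions active, whereas the same preparation inhibits one by 80%. Partial damage could raise the apparent concentration needed, but it wouldn't explain that selectivity.

Could something else in the preparation lower the signal? Residual TFA could shift the pH, but after drying and dilution into buffer there should be far too little to remove 80% of the activity, and it would probably affect both fractions. Conversely, could the resistant signal be something other than protease activity? Spontaneous substrate hydrolysis or background colour would not be suppressed by α1-antitrypsin, so that control supports a real, inhibitable protease in both fractions.

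The likeliest explanation is that the fractions contain different serine proteases, or different forms of one, and SPINK2 is selective between them. Its rigid binding loop must fit the enzyme's active-site cleft and neighbouring surfaces, while α1-antitrypsin uses a flexible bait loop to trap a broad range of proteases covalently. The sensitive enzyme is plausibly acrosin, and the other binds SPINK2 too weakly to be affected at 800 nM under these conditions. The remaining 20% could reflect incomplete occupancy if the curve is still falling, or a resistant minor protease if it has levelled off. Mass spectrometry of the two fractions would let you name the enzymes.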